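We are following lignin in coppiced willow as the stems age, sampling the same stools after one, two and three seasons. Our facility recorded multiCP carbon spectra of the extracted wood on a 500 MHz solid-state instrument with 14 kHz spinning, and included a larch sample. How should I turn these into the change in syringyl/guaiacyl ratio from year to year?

Most people would scale the larch at 148 ppm and subtract it. Even with multiCP, expect roughly halved ratios and understated changes, probably because softwood's shoulder at 153 ppm removes genuine syringyl intensity.

Instead, fit one typical willow with a syringyl line at 153 ppm and guaiacyl lines at 148.5 and 146.5 ppm. Hold positions, widths and shapes constant across all years, freeing only amplitudes, and take syringyl area over total guaiacyl area. Support comes from poplar and labs disagree, so confirm a few young and old stems by HSQC.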